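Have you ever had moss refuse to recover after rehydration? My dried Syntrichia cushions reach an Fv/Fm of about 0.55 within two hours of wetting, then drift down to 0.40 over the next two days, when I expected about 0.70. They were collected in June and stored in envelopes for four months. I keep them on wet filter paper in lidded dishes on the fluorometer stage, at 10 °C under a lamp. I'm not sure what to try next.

Reaching 0.55 shows that your moss is alive, so I would suspect the recovery conditions first. The likeliest problem is too much light while it is cold and still repairing itself, especially if the lamp runs continuously or the fluorometer pulses often. Try 15 °C, about 20 to 50 µmol photons m⁻² s⁻¹ and a 12 hour day, measuring once or twice daily after 30 minutes of darkness.

Next comes waterlogging, since water films restrict CO₂ uptake. Blot the shoots, keep the paper just damp and vent the lids, which also prevents heating under the lamp. Storage damage is third. Syntrichia usually tolerates four months dry, but does worse if it was packed damp or stored somewhere warm and humid.

To separate these, split a few cushions among your current light and dim light, each either wet and lidded or blotted and vented. Keep all four at 10 °C for three days, with the same dark adaptation. Move some declining pieces into dim light too, since a rebound would implicate the lamp.

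If everything declines, run freshly collected moss alongside, and give the stored material a day in humid air before wetting, which can reduce rehydration injury. Keep the old cushions for a few weeks, as they often produce new shoots even when the older leaves fail.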